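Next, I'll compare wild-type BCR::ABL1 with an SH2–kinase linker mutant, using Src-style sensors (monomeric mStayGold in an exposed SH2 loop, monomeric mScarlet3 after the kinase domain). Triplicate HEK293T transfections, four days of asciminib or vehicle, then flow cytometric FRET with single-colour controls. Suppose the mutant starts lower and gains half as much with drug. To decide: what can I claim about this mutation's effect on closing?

The obvious reading is that the mutation impairs closing. The SH2–kinase linker provides the docking surface for SH3 and helps hold the assembled state together. Weakening that contact should leave fewer molecules closed at rest and make it harder for asciminib to close the remainder, which fits both the lower baseline and the smaller gain.

What could undo this is that the linker lies between the two fluorophores, so a mutation might change their spacing or orientation without changing how often the protein closes. That is plausible in the open state, where the linker acts as a tether, and it could contribute to the lower baseline. In the closed state, however, the labels are positioned mainly by SH2 docking against the kinase C-lobe. A mutant that closed normally should approach the wild-type signal with drug and, having started lower, gain more. This one starts lower and falls further behind. It must either reach the closed state less often or adopt a differently arranged one, and both mean that normal closing is impaired.

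Weaker asciminib binding could contribute at a single dose, but the mutation is outside the myristoyl pocket, and binding is coupled to closing. A loss of apparent affinity would therefore be an expected part of the same defect. Both constructs share the fluorophores, insertion sites and treatment, and the single-colour controls handle spectral spillover.

I will report baseline, treated value and change for each transfection, using the same expression gate, and test the genotype-by-drug interaction. The factor of two describes the FRET response at this dose, since the sensor is not calibrated to give a closed fraction.

The straightforward reading holds. I can claim that the mutation shifts the sensor away from its normal closed conformation and blunts asciminib-induced closing, halving the FRET gain under these conditions.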